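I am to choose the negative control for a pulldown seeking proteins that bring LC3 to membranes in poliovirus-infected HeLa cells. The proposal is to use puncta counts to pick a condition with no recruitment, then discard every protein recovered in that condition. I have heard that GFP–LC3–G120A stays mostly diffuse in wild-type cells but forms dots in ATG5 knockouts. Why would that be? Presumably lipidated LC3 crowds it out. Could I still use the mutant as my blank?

The effect itself is something I should expect. During poliovirus infection, G120A makes very few puncta in wild-type HeLa cells, while both it and normal GFP–LC3 make puncta in ATG5 knockouts. Those puncta form without lipidation.

My crowding explanation is only one possibility. Losing ATG5 might instead create places for LC3 to collect, and infected knockouts do develop unusual large vesicles. They also build up p62, which binds G120A, although poliovirus destroys p62. Still, endogenous LC3-I remains in the membrane fraction of infected wild-type cells, which supports recruitment outside knockouts too.

Either way, diffuse G120A doesn't show that the mutant is incapable of recruitment. Discarding its partners could remove the very proteins I want. I'll include knockouts in the first imaging round and use it to decide which samples deserve a pulldown.

1. I'll treat the knockout with 50 μM chloroquine and confirm by blot that it has no LC3-II.

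2. I'll introduce each reporter separately into knockout and parental cells, matching their levels.

3. I'll divide all four combinations among mock treatment, infection and two hours of starvation. Only normal GFP–LC3 in parental cells should respond to starvation.

4. I'll count puncta per cell and remove each combination's own mock baseline.

5. I'll stain for p62 and a marker of the target membranes, so that I don't chase the partners of an aggregate.

6. I'll extract mock and infected parental cells with saponin and blot the residue for endogenous LC3 and a membrane loading control.

Membrane recruitment of both reporters in knockouts will mean that lipidation is dispensable there, making those cells useful pulldown samples. Increased LC3-I retention in parental cells will support the same reading for normal cells. For the pulldown, I'll treat G120A as an experimental bait and use GFP alone, in matching infected cells, as the blank.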